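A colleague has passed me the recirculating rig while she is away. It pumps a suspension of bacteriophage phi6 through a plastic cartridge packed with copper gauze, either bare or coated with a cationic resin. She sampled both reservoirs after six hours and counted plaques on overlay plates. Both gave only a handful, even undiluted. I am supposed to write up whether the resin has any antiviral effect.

Two nearly empty sets of plates can't tell me that the resin failed. Copper can inactivate virus by several logs, just as bare steel filter can deplete coronavirus OC43 in a long wet coupon test. Pumping and time could also be responsible, and her design can't separate these.

I need a third loop with an empty plastic cartridge, run in triplicate with the same suspension, flow, duration and sampling. I'll take starting samples too. Working in mean log₁₀ titres per mL, start minus plastic is background loss, and plastic minus bare is the gauze's effect. Bare minus coated is the improvement over copper. Plastic minus coated describes the whole packing, including exposed metal and trapped phage.

If the plastic loop also crashes, the run is too long. If only the copper loops crash, I'll try shorter contact or brief drying on gauze squares, looking for conditions where bare metal stays near plastic. Only there can I credit the difference to the resin. Copper may offer no such window, in which case I'll report the resin's own activity as unresolved.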